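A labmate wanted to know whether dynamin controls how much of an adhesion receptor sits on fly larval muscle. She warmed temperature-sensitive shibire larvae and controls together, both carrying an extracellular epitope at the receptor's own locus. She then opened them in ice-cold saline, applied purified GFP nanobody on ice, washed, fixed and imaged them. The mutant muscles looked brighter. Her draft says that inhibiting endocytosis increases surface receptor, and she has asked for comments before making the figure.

Her interpretation is sound. The time to distrust nanobody brightness is when the probe is continuously present in a warm, living animal. It then travels inward with the receptor and can accumulate until most of the light is internal, so that an endocytic block dims the cell. Here the tissue first met the nanobody on ice, when uptake was essentially halted, and free probe was washed off before fixation. The signal represents receptor exposed at the time of labeling.

She can finish with the ordinary analysis.

1. Keep larval stage, warming time, nanobody concentration and washes matched between genotypes. Warming the controls alongside the mutants was right, because temperature itself affects trafficking.
2. Process larvae lacking the epitope in the same way to measure nonspecific binding and autofluorescence.
3. Image the same identified muscle in the same segments, with fixed settings that leave the brightest specimen unsaturated. Exclude torn fibers by a rule chosen beforehand, since damage lets probe inside.
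4. Outline the muscles blind to genotype, sum an equal depth of optical sections, subtract background, and calculate intensity per unit area.
5. Average the muscles within each larva so that animals are the replicates. Repeat on independent days, normalizing to each day's controls.
6. Plot every larva and give the ratio of mutant to control with a confidence interval.

If the measurements bear out her impression, she can state that surface receptor increases after dynamin inhibition, consistent with reduced internalization. The legend should give the labeling temperature and say that washing preceded fixation, because these details tell the reader that the stain is surface-selective. She needs no further experiments to divide this signal between membrane and endosomes, and the sentence in her draft can stay.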